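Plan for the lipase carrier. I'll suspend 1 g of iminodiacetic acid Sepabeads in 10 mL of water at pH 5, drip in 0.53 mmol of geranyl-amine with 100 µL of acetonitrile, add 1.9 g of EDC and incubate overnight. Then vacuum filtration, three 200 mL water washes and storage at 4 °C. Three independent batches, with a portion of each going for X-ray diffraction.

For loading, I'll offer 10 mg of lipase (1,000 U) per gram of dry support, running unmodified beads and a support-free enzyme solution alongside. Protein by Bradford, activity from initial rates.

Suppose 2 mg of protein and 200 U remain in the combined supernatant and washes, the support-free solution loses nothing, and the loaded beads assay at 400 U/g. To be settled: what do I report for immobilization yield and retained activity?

We measure binding by disappearance, so let's ask whether lipase could vanish without binding. The support-free control rules out spontaneous loss. Leftover coupling reagents could inhibit the enzyme or disturb Bradford, but we have washed with 600 mL, and the unbound fraction still has the original 100 U/mg. Both readouts agree, making interference unlikely.

Could the beads supply the activity themselves? With no lipase, we would expect only slight background hydrolysis, far below 400 U/g. An enzyme-free portion of modified beads gives us that blank.

Could coupling have damaged the particles? Aqueous EDC at pH 5 with about 1% acetonitrile is mild for a crosslinked resin. Diffraction says little about pores in an amorphous polymer, but even altered pores would only help explain the measured activity, without changing our arithmetic.

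So, per gram of dry support, we bound 8 mg and 800 U, and we report an immobilization yield of 80% by both protein and activity. Retained activity is 400/800, or 50%, equivalent to 50 U/mg bound against 100 U/mg free. That is an apparent value, including any diffusion limitation. Overall recovery of the offered activity is 40%, which we should label separately.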